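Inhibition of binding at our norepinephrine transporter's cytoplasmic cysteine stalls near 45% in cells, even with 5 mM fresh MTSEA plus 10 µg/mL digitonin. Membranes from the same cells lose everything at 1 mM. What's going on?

Most likely the digitonin is opening only about half of your cells. A dose of 10 µg/mL is low, particularly for dense cultures, because what matters is the amount of digitonin per cell. MTSEA can cross intact membranes, but cytosolic glutathione consumes it, so unopened cells can stay largely protected even at 5 mM. Your membranes show that the cysteine reacts and that modifying it can abolish binding.

Check with trypan blue under your exact assay conditions. If roughly half the cells stain, you have your answer. Then titrate digitonin at 10, 25, 50 and 100 µg/mL for about 5 minutes at a fixed cell number. Wash gently to remove released thiols before adding 1 mM MTSEA. Normalize to cells given the same digitonin without MTSEA, since detergent alone can reduce binding. Aim for over 95% staining, but let inhibition decide: take the lowest dose that gives maximal inhibition while preserving binding. Digitonin varies between lots and precipitates on storage, so make sure the stock is fully dissolved.

If nearly all the cells stain and more digitonin adds no inhibition, look at quenching and conformation. Residual glutathione or serum can consume reagent, and MTSEA hydrolyzes within minutes at neutral pH, so wash and give a second fresh dose. Further inhibition points to reagent loss or slow reaction. Also match the buffers between cells and membranes, since sodium and bound inhibitors can hold the transporter outward-facing and hide a cytoplasmic site. That should mainly slow the reaction, so a longer time course with fresh additions will distinguish it from a true plateau.

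The remaining possibility is that some of the surviving signal is not inhibitable binding. Intact cells can trap lipophilic ligands such as nisoxetine, and desipramine can displace some of that trapping, making it look specific. Run untransfected cells alongside to measure it.

If the plateau persists, treat the cells, wash away the MTSEA, and then prepare membranes, avoiding reducing agents. Binding that survives but disappears with a second treatment represents transporter that was protected in the cells. Freeze-thawed cells or membranes are a good fallback for measuring rates.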